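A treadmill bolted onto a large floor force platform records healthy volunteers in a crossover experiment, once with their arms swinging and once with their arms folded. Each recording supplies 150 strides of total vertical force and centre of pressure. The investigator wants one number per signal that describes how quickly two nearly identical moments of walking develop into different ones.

Start with two similar states from different cycles of a delay-embedded signal. If their separation grows roughly as d(t) = d(0)exp(λt), the mean log separation follows y(t) = y(0) + λt, with t in strides.

Walking is bounded, so separation eventually saturates. The slope therefore describes divergence only during the rise.

Period cannot supply that duration, because it measures how soon a waveform repeats, whereas saturation depends on how long neighbours stay alike. Vertical force bends near 0.5–0.75 stride and mediolateral centre of pressure near 1.5–2 strides. The anteroposterior coordinate bends last, despite repeating every step. A shared one-stride fit thus includes plateau in the first signal and truncates the others.

This suggests defining the endpoints by height. Changing units adds a constant to y, so use the difference R = max(y) − y(0), taken from a curve long enough to flatten. Regress y on t from its first crossing of y(0) + 0.1R to its first crossing of y(0) + 0.9R.

Those percentages are a convention and the timings are visual estimates, so inspect every fit. The argument fails if slow creep contributes most of R.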